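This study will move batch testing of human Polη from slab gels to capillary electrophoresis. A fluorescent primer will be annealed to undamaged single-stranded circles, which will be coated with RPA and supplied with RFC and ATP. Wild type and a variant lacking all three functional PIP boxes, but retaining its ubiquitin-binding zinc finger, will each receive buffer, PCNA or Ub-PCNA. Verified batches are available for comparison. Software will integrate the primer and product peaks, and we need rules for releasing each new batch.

Extension will be calculated as product peak area divided by total primer and product area. Each clamp value will then be divided by the no-clamp value for the same protein and concentration. No-clamp products must be abundant enough for a decrease to be measurable.

The variant's expected ratio is below one with both clamps. On this kind of template, PCNA inhibits the triple PIP mutant, and so does Ub-PCNA, since the zinc finger gives net stimulation only alongside at least one PIP box. A rule demanding a ratio of one or more would reject good batches.

A run will count only if wild type is stimulated. Otherwise, we will troubleshoot the assay. Basal activity will be compared with the verified batch, and numerical limits will come from our own replicates of verified material on the capillary instrument.

A flat or stimulated variant will be held while its identity and the conditions are checked. Identity and purity will be assessed separately in any case. A variant with normal basal activity and a decrease with both clamps will pass the activity test.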